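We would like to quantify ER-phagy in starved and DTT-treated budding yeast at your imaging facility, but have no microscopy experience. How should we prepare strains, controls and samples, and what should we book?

I would measure delivery of a fluorescent ER protein to the vacuole in live cells. I am an AI assistant and cannot book for the facility, so ask its staff for a planning chat, a training session and an assisted pilot of two to three hours. Request a widefield system with deconvolution or a spinning disk, with a 60x or 100x oil objective, green and red channels, and a 30 °C stage.

Tag Sec63 with GFP at its own locus, and add Vph1-mCherry to outline the vacuole. Rtn1-GFP is a useful second reporter for cortical ER, and FM4-64 can replace the red tag. Include an atg1 deletion and, ideally, an atg39 atg40 double deletion to test receptor dependence. DTT also drives ER whorls directly into the vacuole by microautophagy, independently of core Atg proteins, so expect delivery to persist in these mutants under DTT. Bring untagged and single-colour cells for setup, and use an ADE2 background if possible, since ade2 cells accumulate fluorescent vacuolar pigment.

Grow cells in synthetic complete medium to an OD600 of about 0.5, avoiding YPD because it fluoresces. Split them into untreated, starved and DTT cultures. For starvation, wash twice and resuspend in SD-N. For DTT, start at 3 mM from a fresh stock, testing up to 8 mM if needed. Sample at 0, 4 and 8 hours, adding a matched overnight point for all conditions because ER-phagy is slow. Stagger the treatments to fit your booking.

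Settle cells for ten minutes in number 1.5 glass-bottom dishes coated with 1 mg/mL concanavalin A, keeping them in their treatment medium. Collect stacks at about 0.4 micrometre spacing with identical, unsaturated settings, choosing fields in brightfield to avoid bias.

In Fiji, measure background-subtracted vacuolar GFP as a fraction of whole-cell GFP, excluding dead cells, and subtract the untreated value. This is an estimate that varies with vacuolar pH, so check close results by electron microscopy. Aim for 100 to 200 cells per condition in each of three independent experiments.

Freeze a pellet at every time point too, since an anti-GFP blot for free GFP confirms degradation and often detects weak starvation responses better. However, rank the treatments by vacuolar delivery and report cleavage separately. DTT can inhibit the vacuolar proteolysis that releases free GFP, so delivered reporter may stay intact and make DTT look misleadingly weak on a blot.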